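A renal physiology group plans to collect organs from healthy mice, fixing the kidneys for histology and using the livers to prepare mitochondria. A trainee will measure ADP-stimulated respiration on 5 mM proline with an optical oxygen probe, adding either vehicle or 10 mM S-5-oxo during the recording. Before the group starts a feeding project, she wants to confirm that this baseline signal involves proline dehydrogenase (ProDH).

Question 1. When can S-5-oxo give the wrong impression about ProDH, and does that concern apply to her samples?

It gives the wrong impression when a lack of response is taken to exclude the enzyme without proof that the enzyme was blocked. Isolated mouse kidney mitochondria respire on 5 mM proline through ProDH, yet 10 mM S-5-oxo produces no detectable inhibition. This remains unexplained, and tetrahydro-2-furoic acid (THFA), which inhibits in both kidney and liver, is the better starting choice there. In her project, however, the kidneys go to histology. Her mitochondria come from liver, where this dose inhibits respiration at this proline concentration, so her choice is valid.

Question 2. How should she carry out the measurement?

She should divide each preparation into matched portions and warm them to 37 °C in respiration medium. Each receives 5 mM proline and 2 mM ADP. She should leave out glutamate plus malate, which conceal proline's contribution, and succinate, whose synergy with proline complicates the rate. Once oxygen is falling steadily, one portion gets fresh, pH-matched S-5-oxo at 10 mM and its partner gets vehicle. Another pair, fueled only by succinate, checks for nonspecific effects. She then measures slopes over the same time window, divides each treated slope by its vehicle slope, and repeats the comparison with independent preparations.

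Question 3. Suppose that ratio is consistently below one on proline and close to one on succinate. What should she conclude?

The proline ratio shows inhibition, while the succinate ratio argues against a general suppression of the respiratory chain. Together they support the ordinary interpretation. She should not assign the leftover rate to another enzyme, because the block may be partial, but her question does not require explaining that remainder. She should conclude that the baseline signal involves ProDH and proceed to the feeding project.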